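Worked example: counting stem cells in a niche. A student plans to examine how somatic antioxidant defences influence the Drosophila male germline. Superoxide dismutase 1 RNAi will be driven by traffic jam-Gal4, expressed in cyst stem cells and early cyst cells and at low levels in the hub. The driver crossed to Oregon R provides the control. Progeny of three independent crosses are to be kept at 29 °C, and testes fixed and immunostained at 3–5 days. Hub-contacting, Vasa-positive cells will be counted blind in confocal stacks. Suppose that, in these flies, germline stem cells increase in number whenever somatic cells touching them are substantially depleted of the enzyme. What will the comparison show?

Each germline stem cell touches two kinds of somatic cell: the hub, to which it is anchored, and the cyst stem cells that flank it. The driver is strongly active in cyst stem cells, and keeping the flies at 29 °C favours Gal4 activity. With an effective hairpin expressed through development and early adulthood, these cells should be substantially depleted of the enzyme by the time of dissection. The condition for an increase is therefore met. Control flies carry the driver at the same temperature but have no hairpin, so their enzyme levels remain normal.

Could the weak expression in the hub alter the outcome? If it removes little enzyme, the cyst stem cells still produce the increase. If it removes a lot, the hub becomes another depleted somatic neighbour, which pushes the count in the same direction. The distinction would matter for a claim that cyst cells alone are responsible, but the student is asking about somatic antioxidant defences, and both cell types are somatic.

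Scoring Vasa-positive cells in contact with the hub measures the relevant population directly, although the information given does not fix how large the rise will be.

The knockdown testes will show more germline stem cells per hub, on average, than the driver × Oregon R controls, indicating that somatic superoxide dismutase 1 normally helps to limit germline stem cell number.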